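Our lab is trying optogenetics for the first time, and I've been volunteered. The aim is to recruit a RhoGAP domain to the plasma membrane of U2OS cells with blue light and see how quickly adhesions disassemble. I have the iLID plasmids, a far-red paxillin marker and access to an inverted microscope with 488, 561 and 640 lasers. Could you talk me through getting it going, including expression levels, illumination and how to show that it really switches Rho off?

I'd use membrane-anchored iLID-CAAX plus a catalytic GAP domain, from DLC1 or p190RhoGAP, fused to SspB micro. Leave out adhesion-targeting regions, and make a catalytic arginine mutant as your control. Reserve 488 for activation, 561 for mCherry on the GAP and 640 for paxillin.

Transfect about three parts anchor to one part GAP, plate on fibronectin-coated glass and image the next day at 37 °C. Choose dim cells with normal adhesions, since excess GAP acts in the dark. If they all look relaxed, lower expression or use the weaker SspB milli. Handle cells under red light and avoid focusing with GFP or white light.

Record five minutes of baseline, then give 100 to 200 ms blue pulses every 10 to 15 seconds, using the lowest power that saturates recruitment. Recruitment takes seconds and reverses in a minute or two. Image paxillin every 30 seconds for 30 minutes, then follow recovery, plotting adhesion intensity against baseline. For local activation, a slower-diffusing anchor such as Stargazin-iLID works better.

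To show Rho switches off, use dTomato-2xrGBD in separate cells with a nonfluorescent GAP fusion. It should leave the membrane in light and return in darkness, most clearly in TIRF after serum or LPA. Phospho-myosin staining is a simpler but indirect fallback. Run the mutant under identical light, and use 10 µM Y-27632 to benchmark disassembly.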